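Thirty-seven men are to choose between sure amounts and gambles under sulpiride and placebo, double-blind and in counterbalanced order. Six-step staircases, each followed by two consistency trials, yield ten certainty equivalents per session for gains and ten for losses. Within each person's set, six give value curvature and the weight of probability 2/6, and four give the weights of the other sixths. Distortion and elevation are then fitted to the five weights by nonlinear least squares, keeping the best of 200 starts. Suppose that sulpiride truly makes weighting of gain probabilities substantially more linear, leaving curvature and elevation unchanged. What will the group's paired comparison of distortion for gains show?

We can trace a real change through the measurement. More linear weighting lowers certainty equivalents for unlikely gains and raises them for likely ones. For illustration, with elevation near one, moving the distortion parameter from 0.6 to 0.8 shifts the weights at 1/6 and 5/6 by about 0.06 each, in opposite directions.

Can the staircases see that? Six halvings resolve about 1/64 of the starting range, several times finer than such a shift. An early mistaken choice can send a staircase astray, but the consistency trials help expose this, and occasional errors should mainly add scatter.

Next we notice that all five weights depend on one curvature estimate, so its error spreads through them. Could that hide the effect? A curvature error mostly pushes the weights up or down together, which elevation largely absorbs, whereas distortion depends on their slope. Some error leaks into that slope, but cancelling a substantial effect would need a sizeable systematic difference between sessions, and true curvature is unchanged. Estimating it from six gambles at one probability also lets the weight of 2/6 move without forcing curvature to follow.

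Finally, we are fitting only two parameters to five points spanning both sides of one half. With 200 starts, a poor local minimum is a negligible worry.

We should therefore expect the paired comparison to show less distortion for gains under sulpiride, with the parameter closer to one, rising from the usual inverse-S value below one. Individual estimates will be noisy, but a substantial shift across 37 men will probably be significant, with little systematic change in curvature or elevation.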